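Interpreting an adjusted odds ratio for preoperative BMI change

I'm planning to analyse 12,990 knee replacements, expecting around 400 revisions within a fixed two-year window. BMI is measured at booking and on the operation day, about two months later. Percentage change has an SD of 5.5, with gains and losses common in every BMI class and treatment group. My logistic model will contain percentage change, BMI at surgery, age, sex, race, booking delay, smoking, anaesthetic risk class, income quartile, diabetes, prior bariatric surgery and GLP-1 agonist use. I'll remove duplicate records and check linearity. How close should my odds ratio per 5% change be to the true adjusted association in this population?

With about 400 revisions and roughly 15 to 20 coefficients, you should get a nearly unbiased estimate. The standard error of the log odds ratio per 5% change is approximately 5/(5.5 × √400), or 0.045, before adjustment.

Correlation with BMI, diabetes and weight-loss treatment could widen that, but to double it, the other predictors would have to explain 75% of the variation in BMI change. Gains and losses are common in every BMI class and treatment group, which argues against anything like that. BMI at surgery does contain the change, but 5.5% is under 2 BMI units, against a typical between-patient SD of about 6. That implies a correlation of roughly 0.3 and a standard error only about 5% larger. Correlations among the other covariates mainly affect their own coefficients.

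Your estimate should therefore be stable, with a standard error near 0.05, and fall within roughly 10% of the true adjusted odds ratio 95% of the time. A true value of 1.20 would usually come out between about 1.09 and 1.32.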